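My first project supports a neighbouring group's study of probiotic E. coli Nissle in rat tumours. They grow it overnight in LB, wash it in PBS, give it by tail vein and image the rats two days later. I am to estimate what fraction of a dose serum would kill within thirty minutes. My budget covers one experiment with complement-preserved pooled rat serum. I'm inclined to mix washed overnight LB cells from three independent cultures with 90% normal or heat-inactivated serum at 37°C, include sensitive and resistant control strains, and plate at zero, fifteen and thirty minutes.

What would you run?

Your preparation matches what the rats receive, which is the most important feature of this design. Exponential cells might respond differently to complement, but the neighbours inject washed overnight cells, so those are the right ones to test. Likewise, 90% rat serum at 37°C is a sensible approximation of the exposure you were asked about.

A bacterium can disappear from a colony count without dying, by clumping with others or sticking to the tube. Heat-inactivated serum retains antibodies and most other proteins, so it should reveal much of that loss, although it cannot exclude complement-dependent clumping. Survivors could also multiply and mask killing, but stationary-phase cells are unlikely to divide much in thirty minutes, and the same control would show it. Complement carried out with each sample should be effectively stopped by ordinary prompt serial dilution. Very fast killing might lower the nominal zero count in normal serum, but the heat-inactivated zero already gives you the starting number.

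Inactive serum would be the most misleading failure, since it would make Nissle look resistant. Your sensitive strain tests for that, while the resistant strain checks for general toxicity or handling losses. Three independent cultures will capture variation between preparations, though the result will describe this one serum pool.

In a rat, many bacteria will also be removed by the liver and spleen, and a few reaching a tumour can multiply greatly over two days. Extensive serum killing would therefore be compatible with a bright tumour image, and your number should be presented as an estimate of serum killing alone.

I would run the experiment as you have described it. For each culture, report one minus the thirty-minute count in normal serum divided by the starting count, with the heat-inactivated result beside it to show how much of the loss is attributable to complement.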